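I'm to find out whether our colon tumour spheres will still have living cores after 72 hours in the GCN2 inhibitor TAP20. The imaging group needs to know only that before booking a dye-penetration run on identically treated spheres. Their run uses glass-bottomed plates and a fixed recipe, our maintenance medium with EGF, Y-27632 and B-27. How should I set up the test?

I'll be counting dead cells beside something added to prevent death. Such protection can hide a drug's effect, and Y-27632 can erase the core killing that GCN2 inhibition otherwise causes in rich medium. Results vary between labs, so anyone claiming resistance should check with and without it.

But that error requires carrying the answer beyond the medium tested. The imaging group will use this very recipe. If Y-27632 keeps my cores alive, it will do so for theirs, and my answer will be correct.

I'll form spheres for three days, dose with vehicle or TAP20 in maintenance medium, stain at 72 hours, and report core viability in that medium.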